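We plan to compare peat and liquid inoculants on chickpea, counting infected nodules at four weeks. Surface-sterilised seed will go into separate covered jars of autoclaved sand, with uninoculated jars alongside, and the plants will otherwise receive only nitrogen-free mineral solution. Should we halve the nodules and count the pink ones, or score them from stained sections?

Stray rhizobia are what most people would ask about, but your sterile setup and uninoculated jars cover that.

You would be trusting one identifying character, which overcounts whenever a second population shares it. That is how a mouse's resident Staphylococcus aureus gets mistaken for an experimental strain of the same sequence type. Chickpea has such a double: applied cytokinin induces pseudonodules that can mature with pink centres and peripheral vasculature but no rhizobia. In those experiments, even pink structures need stained sections to establish infection.

That problem requires the hormone treatment, though, and your plants get just inoculant and minerals. These are the ordinary conditions in which colour scoring works. Take your first option: halve the nodules, count pink centres per plant, and compare the formulations.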